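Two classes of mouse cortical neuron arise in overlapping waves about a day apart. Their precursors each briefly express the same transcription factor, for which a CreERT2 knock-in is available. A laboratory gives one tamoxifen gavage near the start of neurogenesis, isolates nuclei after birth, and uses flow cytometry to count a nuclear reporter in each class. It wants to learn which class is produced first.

Suppose, as a simple model, that a precursor recombines at rate kC(t)D(t), where C is its CreERT2 level, D is active drug and k is a constant. Recombination is permanent, so the labelled fraction is

F = 1 − exp(−k∫C(t)D(t)dt).

Drug lasting a day or more can reach both waves. If the second sees half the drug but makes four times the Cre for an equal period, its integral is double. The better-labelled class need not be the earlier one. Dosing well before expression shrinks D for both, giving sparse label without assured selectivity.

However, if C has returned to zero before dosing, F is zero whatever the driver's former strength. Order can therefore be read from the start of exposure.

Dose tightly timed litters progressively later, calculate labelled nuclei over total nuclei for each class, and compare within brains. The class that loses label first finished expressing the driver first. To mark it alone, use a driver that the other lacks.

Whether Cre actually rises here needs checking, by staining both stages together for the oestrogen receptor domain.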